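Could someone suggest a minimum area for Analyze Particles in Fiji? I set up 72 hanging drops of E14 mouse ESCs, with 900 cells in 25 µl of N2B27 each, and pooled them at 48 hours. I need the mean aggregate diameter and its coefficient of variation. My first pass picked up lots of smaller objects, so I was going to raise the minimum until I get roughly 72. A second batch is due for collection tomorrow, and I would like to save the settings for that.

Please don't tune the filter to 72. Many of those smaller objects are probably real, since 900 mouse ESCs hanging in N2B27 usually gather into multiple clumps of different sizes. You could expect one apiece from serum/LIF drops or from N2B27 in U-bottom wells, but neither matches your setup. Keeping the largest 72 would inflate your mean and make the batch look too uniform.

Tomorrow, image ten or so drops before disturbing them and work out the average aggregates per drop, k. There is only thin, descriptive evidence on this, so you need your own number. Set the minimum area below the smallest real aggregate in those pictures, and pick a magnification and number of fields that capture the whole range.

Then compare your pooled count with 72 × k × the fraction recovered. If k were three and recovery nearly complete, finding only 72 would point to fusion or overfiltering. Reanalyse the first batch with the new cutoff, and show all diameters alongside tomorrow's counts per drop.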